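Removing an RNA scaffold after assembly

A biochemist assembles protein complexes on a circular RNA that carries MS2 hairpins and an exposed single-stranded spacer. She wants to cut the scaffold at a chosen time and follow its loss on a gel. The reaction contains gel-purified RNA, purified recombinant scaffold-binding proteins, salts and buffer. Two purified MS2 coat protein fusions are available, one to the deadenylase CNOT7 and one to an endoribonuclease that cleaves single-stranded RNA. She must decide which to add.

The endoribonuclease is the right choice, for the ordinary reason that its substrate is present. It cuts within a strand, whereas CNOT7 removes adenosines from a free 3′ end, which a closed circle lacks.

That reasoning can mislead when the task is to silence a circle inside mammalian cells. There, tethered CNOT7 can strongly lower protein output even when catalytically inactive, possibly by recruiting other factors, so effectors should be chosen by measured repression. This reaction, however, contains only defined components. It has no cellular decay machinery to recruit and no translation to repress. The desired outcome is cleavage, and the enzyme's own chemistry must supply it.

The procedure is therefore a standard nuclease titration.

1. Run the starting RNA on a denaturing polyacrylamide gel beside a linear RNA of the same sequence, to identify both forms and reveal any existing nicks.
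2. Assemble the complexes in a buffer compatible with the nuclease, including any metal ion it requires.
3. Add the fusion over a range of concentrations. Include one reaction without enzyme and one with coat protein alone to expose contaminating RNases.
4. Withdraw samples at the start and at intervals, for example after 5, 15 and 60 minutes. Stop each immediately under conditions that inactivate the enzyme, and remove the protein.
5. Run the samples and divide the circular band's intensity at each time by its starting intensity. This gives the fraction still intact. One cut produces a full-length linear molecule, and further cuts produce smaller fragments.
6. Repeat with a hairpin-free circle to find the concentration at which cleavage stops depending on the tether.

Use the lowest concentration that opens the scaffold within the required time. If cutting is slow, check whether the assembled proteins cover the spacer by comparing against naked RNA.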